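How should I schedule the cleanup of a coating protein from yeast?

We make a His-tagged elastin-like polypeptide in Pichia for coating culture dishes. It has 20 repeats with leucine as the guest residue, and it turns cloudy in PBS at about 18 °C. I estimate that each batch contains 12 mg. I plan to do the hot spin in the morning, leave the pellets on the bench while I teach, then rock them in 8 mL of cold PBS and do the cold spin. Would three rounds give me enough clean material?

Best answer: That schedule could put much of your product in the discarded cold pellet. Short, hydrophobic ELPs can stay aggregated far below the temperature at which they assemble. If the gap is 15–20 °C, yours would need cooling to around freezing, so cold rocking may accomplish little. Your planned 1.5 mg/mL is also well above the roughly 0.4 mg/mL where trouble tends to start.

The essential changes are to drop the wait on the bench and to sonicate before the cold spin.

1. Use the tag to cut down on cycling. Lysis in 8 M urea followed by metal-affinity purification can leave you needing just one round.
2. Warm only until the protein aggregates, spin promptly, and put the pellet straight on ice. For this protein, your bench is warm.
3. Resuspend in ice-cold PBS, staying below 0.4 mg/mL throughout cycling if practical. For 12 mg, that takes more than 30 mL. Do not count on dilution to undo precipitation afterward.
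4. Bath sonicate on ice for 30 minutes to begin with, replacing the ice as it melts. A pellet may take longer.
5. Examine an unspun aliquot by dynamic light scattering at 5 °C in a prechilled cuvette. Free chains are under about 10 nm, while aggregates are hundreds of nanometers or larger. Yeast debris scatters too, so if the sample is crude, spin a little and compare its supernatant and pellet on a gel.
6. If product is still insoluble, add cold buffer and sonicate again before spinning the rest.
7. Sonicate concentrated stocks on ice again when you thaw them for coating.

Results differ between labs, and these figures come from one family of tagged constructs, without measured yields. Check recovery on a small portion of your own batch, particularly before going above 1 mg/mL.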